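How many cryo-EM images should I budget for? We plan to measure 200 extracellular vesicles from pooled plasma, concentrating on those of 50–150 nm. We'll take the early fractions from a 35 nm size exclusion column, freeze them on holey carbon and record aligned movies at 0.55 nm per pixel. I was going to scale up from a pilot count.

**Best answer:** With anything derived from plasma, it's sensible to ask whether what you can count reflects what is there. Abundant protein, superimposed through the ice, can conceal small particles. That is why plasma washed on a 100 kDa filter yields recognisable VLDL and sparse vesicles but no confident LDL.

Concealment requires the protein to reach the grid, though, and your column removes that background. It also depletes LDL, which you aren't measuring. This is the recommended preparation for vesicles, so your plan is sound.

Count bilayer-bounded particles in your size range across the pilot images, and divide 200 by the mean per image. If you found one in every four images, for example, you would budget about 800, plus your usual allowance for bad ice.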